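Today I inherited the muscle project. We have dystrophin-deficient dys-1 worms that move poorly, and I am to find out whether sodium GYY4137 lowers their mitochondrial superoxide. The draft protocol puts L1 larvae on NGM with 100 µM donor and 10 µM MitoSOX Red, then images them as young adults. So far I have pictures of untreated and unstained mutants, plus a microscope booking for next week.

What would a dim worm mean under this plan? The two reagents would sit together for days, and GYY4137 at this dose can quench MitoSOX right on the agar. I could get an apparently spectacular rescue just by starving the animals of usable probe. None of my existing pictures would warn me, and neither would an oxidant-only control. Above all, I need to keep dosing apart from staining.

The chemistry is unsettled and the evidence thin, so my first experiment will have no animals in it. I will set up seeded plates with vehicle (V), donor (G), dye plus vehicle (DV), and dye plus donor (DG), mixed and incubated as the draft specifies, and inspect their color and fluorescence. Unoxidized dye barely glows, so I also need those four mixtures in buffer with xanthine and xanthine oxidase. The surviving fraction of signal is (DG − G)/(DV − V). A shortfall from one beyond replicate scatter rules out sharing a plate.

For the mutants, I will grow synchronized L1s at 20°C on dye-free donor or vehicle plates. At young adulthood they get three M9 washes, then go into the dark on matching donor-free plates with MitoSOX at 10 µM over the full agar volume. Any benefit could wear off during staining, so I want the briefest exposure that clearly lifts vehicle worms above autofluorescence. An hour on plain seeded plates will clear the gut. Then I will measure terminal pharyngeal bulbs from raw images taken at unchanged settings.

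This sequence is logical but unproven, so next week becomes a pilot. I will include controls given donor briefly just before washing, which should match vehicle if external carryover is negligible. That still leaves internalized donor unresolved. I also need a parallel membrane potential measurement, since depolarization cuts dye uptake. If worms sit near background, I will suspect the probe first, and I will claim a decrease only if an independent mitochondrial redox sensor agrees.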